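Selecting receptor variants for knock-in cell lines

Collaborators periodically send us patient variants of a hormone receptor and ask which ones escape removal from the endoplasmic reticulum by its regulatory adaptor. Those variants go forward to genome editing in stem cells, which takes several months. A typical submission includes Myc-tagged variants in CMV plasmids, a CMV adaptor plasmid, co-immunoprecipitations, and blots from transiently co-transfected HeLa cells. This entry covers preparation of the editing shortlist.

Establish the receptor expression level before accepting any variant as resistant. A CMV-driven receptor can persist while bound to abundant adaptor, probably because the host factors that ubiquitinate and extract it are fully occupied.

1. Subclone the wild type and variants under SFFV U3 or another moderate promoter, and check their expression. Leave the adaptor under CMV. Using less CMV receptor plasmid is less dependable, because individual cells may still overproduce it.

2. Titrate the receptor before the adaptor. Begin with 50 to 500 ng per well in six-well plates, balancing total DNA with empty vector. Take the smallest amount that quantifies reliably, since it burdens the pathway least.

3. Titrate the adaptor at that receptor dose. Choose an amount that clearly removes the wild type without a large excess, which could degrade resistant variants and drop them from the shortlist.

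4. Include an unrelated Myc-tagged protein in the same vector to correct for nonspecific changes. Calculate F = (receptor with adaptor / receptor alone) / (control with adaptor / control alone).

5. Measure F at several receptor levels for each candidate. If it declines with expression, overload was contributing to the apparent escape. Score variants where F is flat, always beside a known sensitive substrate, normally the wild type.

6. Run a chase on the finalists. Surface staining is insufficient, because it can hold steady while much newly synthesized receptor is destroyed.

7. Reserve the CMV receptor plasmids for binding experiments. Overload helps preserve complexes, although those complexes do not prove degradation.

8. Shortlist variants that remain stable at low expression while the wild type is degraded.

The promoter advice rests on qualitative evidence from one effector and substrate family, with saturation inferred, and the doses are only starting points. A submitted CMV design that passes step 5 can be kept.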